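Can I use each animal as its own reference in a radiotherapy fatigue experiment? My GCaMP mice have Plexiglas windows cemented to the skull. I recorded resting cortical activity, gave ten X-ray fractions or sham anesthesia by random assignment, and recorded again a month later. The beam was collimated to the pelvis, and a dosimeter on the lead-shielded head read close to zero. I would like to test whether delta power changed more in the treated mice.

Yes, use the baselines you collected.

Before-and-after imaging becomes doubtful when a course of X-rays passes through an implanted Plexiglas and cement window. The window may then deteriorate only in treated animals, imitating a neural loss that shams cannot reveal. That situation calls for implanting after treatment and comparing separate cohorts. Your beam went to the pelvis, however, and your dosimeter shows that the windows received essentially nothing. There is no reason to reorder the surgery.

Correct the fluorescence for hemoglobin absorption, discard movement periods by the same rule in both groups, and integrate power from 0.5 to 4 Hz. For each mouse, calculate d = log(power after/power before). Compare d between groups with Welch's t-test, treating the mouse as the unit of analysis. Exponentiate the difference and its confidence limits to express the effect as a ratio.

Ordinary window aging and repeated anesthesia affect both groups, so your shams account for them. Do score wakefulness too, because fatigued mice may doze, and drowsiness itself changes delta power.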